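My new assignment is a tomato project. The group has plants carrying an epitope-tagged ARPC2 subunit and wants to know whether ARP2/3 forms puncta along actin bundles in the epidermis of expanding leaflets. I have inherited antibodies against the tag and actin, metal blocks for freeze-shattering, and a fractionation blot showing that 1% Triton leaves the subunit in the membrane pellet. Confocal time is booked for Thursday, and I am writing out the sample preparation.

An immunostain shows only the protein that stayed through processing, and a detergent-resistant pellet does not predict what stays. ARP2/3 can leach from leaf cells after ordinary aldehyde fixation, presumably because it is tethered too slowly or incompletely. I cannot count on saponin to prevent that.

My priority is therefore a head start with the crosslinker MBS, or 3-maleimidobenzoic acid N-hydroxysuccinimide ester. Leaflet pieces will sit in 400 µM MBS for 20 minutes. Only then will they meet 2% fresh formaldehyde and 0.5% glutaraldehyde, together with 200 µM MBS, for an hour. Both room-temperature solutions will contain 100 mM PIPES at pH 6.9, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton. I must add MBS freshly from dry DMSO and avoid quenching it with Tris, glycine or thiols. After rinsing and shattering, I can use 0.1% Triton in PBS for an hour and proceed to antibodies.

Support is limited and may not carry over to tomato. I will check by omitting MBS from half the pieces, including untagged plants, and holding confocal settings constant. Actin without tag suggests extraction, whereas two blank channels suggest poor access.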